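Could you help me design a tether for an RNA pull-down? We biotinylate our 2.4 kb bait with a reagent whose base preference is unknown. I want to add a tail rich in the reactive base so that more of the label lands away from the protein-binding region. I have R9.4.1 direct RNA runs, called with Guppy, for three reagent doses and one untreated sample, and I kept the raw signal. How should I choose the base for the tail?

Most people would first sum mismatches by reference base and build the tail from whichever rises most. That could give you a U-rich tail for a reagent that labels C. Uridine is the shakiest call on your platform, and biotinylated cytidine can put most of its extra mismatches there. Removing an overall baseline leaves that excess in place. Base your design on the most strongly changed positions instead.

1. Sequence at least two more independently prepared untreated baits with the same pore and Guppy settings. Align all runs identically.

2. Work out mismatches / (matches + mismatches) for every nucleotide of the bait in every run.

3. See how closely the untreated runs agree at different depths. Exclude positions with too few reads for stable rates, and note how large a difference noise alone produces.

4. From each treated rate, subtract the untreated average for that very position. This matters most, because background substitutions run at roughly one in ten and are unevenly distributed.

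5. Sort the corrected values and count A, C, G and U in the first and last 5%, about 120 positions each. Select the base enriched among the largest increases compared with both the opposite end and the bait as a whole.

6. Redo the count at 2% and 10%, where the preference should hold. Then rank one untreated run against the others, where it should disappear.

7. Seek support from indels that increase with dose and from dwell times in five-base windows centered on your candidate. Biotinylated C can lengthen dwell by roughly half. Judge the size of the shift, since tiny ones can have impressive P-values.

The evidence behind this approach covers little sequence or chemical variety. Before ordering the tail, transcribe your bait with biotin-CTP as one-third of the CTP and confirm that the same analysis returns C. If it does, and your reagent gives a stable candidate, enrich the tail in that base.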